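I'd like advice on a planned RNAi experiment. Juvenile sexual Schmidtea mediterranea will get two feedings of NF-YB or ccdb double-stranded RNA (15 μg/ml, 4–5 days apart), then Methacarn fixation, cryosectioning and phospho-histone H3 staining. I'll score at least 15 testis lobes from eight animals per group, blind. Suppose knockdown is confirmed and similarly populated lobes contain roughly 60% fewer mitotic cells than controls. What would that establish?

Phospho-histone H3 marks cells in mitosis at the moment of fixation, so the count in a lobe depends on how many cells can divide and what fraction are dividing. In juvenile testes, those cells are mainly spermatogonial stem cells and their spermatogonial progeny.

A lower count could therefore simply mean that knockdown had emptied the lobes. To explain your result, though, roughly 60% of the dividing population would have to be gone. Those cells make up much of a juvenile lobe, so the loss would be conspicuous, and you are comparing similarly populated lobes after only two feedings. Depletion is not a convincing explanation here.

The result would establish that NF-YB is needed for normal mitotic activity in the juvenile testis, with the defect appearing before any gross loss of germ cells. Report mitotic cells per lobe alongside lobe cell numbers, using the eight animals per group as your replicates. You can describe it as reduced proliferation of early male germ cells, to about 40% of the control level.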